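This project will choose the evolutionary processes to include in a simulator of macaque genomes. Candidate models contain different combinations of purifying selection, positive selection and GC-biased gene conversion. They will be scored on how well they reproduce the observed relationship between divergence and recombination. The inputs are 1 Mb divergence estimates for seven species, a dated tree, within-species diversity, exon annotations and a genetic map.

We will calculate the fitting target, the covariance of divergence with recombination, separately for each whole chromosome and its middle half. A divergence excess of only a few percent at highly recombining ends can turn a negative interior covariance into a positive overall one. A single target could thus make us wrongly reject purifying selection.

Divergence profiles will first establish whether the ends bend upward at deeper splits. We will move the cutoff around that bend to test sign stability, and will not trim if the fast regions lie elsewhere.

Both covariances will be plotted against split time. Each slope estimates twice the covariance of substitution rate with recombination. A negative, declining interior series would favor models with slower substitution at higher recombination. Purifying selection could produce this, although mutation rate variation could too.

We will examine exon density and GC content as explanations, and compare the change with present-day diversity–recombination covariances to assess ancestral population effects. Intervals will come from resampling identical blocks across pairs. Because published evidence is inconsistent, each chromosome must be checked before its targets are fixed.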